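An electrophysiologist naturally assumes that a trustworthy current is large and reverses direction at the predicted voltage. Yet certain small immune cells from mouse tumours carry proton currents so tiny that electrical leak shifts the apparent reversal. Standard acceptance rules would probably reject many valid recordings.

A neuroscientist may similarly assume that synapses without a fluorescent marker have escaped the silencing enzyme delivered with it. But the enzyme works at levels where the marker is invisible, so silenced synapses get counted as controls. In both fields, real cases fail a test designed for conspicuous ones.

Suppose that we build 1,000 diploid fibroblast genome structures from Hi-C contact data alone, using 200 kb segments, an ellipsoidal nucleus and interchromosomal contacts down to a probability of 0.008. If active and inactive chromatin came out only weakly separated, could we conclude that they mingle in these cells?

Here too, an observation must be prominent to count. Rare contacts are the equivalent of tiny currents and unmarked synapses, and in their multitudes they position chromosomes. Omitting them distorts radial positions and weakens compartment separation, so the apparent mingling could be the model's own creation.

Unlike the invisible marker, these contacts are already recorded, and a lower threshold retrieves them. Since 0.008 is too high, rebuild in stages down to about 0.002, keeping contacts present in just two structures. That figure comes from idealized simulations, so compare the result with imaging or lamina contact maps before claiming any mingling.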